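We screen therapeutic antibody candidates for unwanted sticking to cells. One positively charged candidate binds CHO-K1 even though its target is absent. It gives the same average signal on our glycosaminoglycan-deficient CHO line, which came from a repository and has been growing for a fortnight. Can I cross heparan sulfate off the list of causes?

Keep it on the list, because your negative control may have failed. Mutant stocks can arrive containing cells that make heparan sulfate, and a fortnight can be enough for those to predominate. An average conceals this.

When you next test the candidate, run anti-heparan sulfate flow cytometry on both lines in parallel, gating live cells and including secondary-only samples. If some or most mutants stain, grow single-cell clones, pick an entirely negative one and retest it beside a positive sibling. Equal binding above background would then argue against a heparan sulfate requirement.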